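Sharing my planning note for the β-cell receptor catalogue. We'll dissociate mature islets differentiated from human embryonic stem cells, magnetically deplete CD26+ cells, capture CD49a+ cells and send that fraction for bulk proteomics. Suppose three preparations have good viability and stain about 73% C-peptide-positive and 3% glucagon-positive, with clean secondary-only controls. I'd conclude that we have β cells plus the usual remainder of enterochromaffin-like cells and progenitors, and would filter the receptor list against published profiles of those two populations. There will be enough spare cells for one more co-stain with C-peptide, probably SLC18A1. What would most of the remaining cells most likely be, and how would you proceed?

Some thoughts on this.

About a quarter of the cells are unaccounted for. Good viability and clean controls make debris or background staining poor explanations, and 3% glucagon excludes a large α population. Some β cells may stain weakly, but probably not enough to fill that gap in three mature preparations.

The expectation of enterochromaffin-like cells and progenitors comes from unsorted differentiations. Carrying it over assumes that sorting leaves the mixture of non-β cells roughly unchanged. Yet CD49a capture is useful partly because it selects against enterochromaffin-like cells, and progenitors should be reduced by maturation and selection. The remainder should instead favour whatever resembles a β cell at these two markers.

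That points toward δ cells, which the staining has not tested for. They are close developmental relatives of β cells, CD26 depletion mainly removes the α lineage, and CD49a is an integrin subunit that is not exclusive to β cells. Stromal cells can also carry it, but should be scarce in a well-directed endocrine differentiation. A modest δ population could therefore be concentrated alongside the β cells while appearing negative in both stains, though results on this co-capture differ between labs.

This would matter for the catalogue. Bulk proteomics cannot assign receptors to cell types, and filtering against the two proposed profiles would leave δ receptors labelled as β receptors. A low SLC18A1 count would use up the spare cells without identifying the remainder.

The best guess is that most remaining cells are somatostatin-producing δ cells, with moderate confidence because their co-capture is inferred. Use the last co-stain for somatostatin with C-peptide before choosing the filter. If it explains much of the gap, describe the proteome as a β/δ mixture and flag δ-enriched receptors as unassigned.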